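A marker's reputation covers only the places where someone has looked. In blood, helper T cells bearing both CD25 and CD127 are mostly conventional. In breast tumours they can resemble regulatory cells, possibly because they are converting, so the blood rule exaggerates how many clones the two lineages share.

My other reading concerns the mouse abdominal cavity, where CD115 is taken to mean macrophage. Apparent dendritic cells carry it too, swelling the macrophage count until a second stain, for RELMα, separates them. Each time, one population gets credit for another's members.

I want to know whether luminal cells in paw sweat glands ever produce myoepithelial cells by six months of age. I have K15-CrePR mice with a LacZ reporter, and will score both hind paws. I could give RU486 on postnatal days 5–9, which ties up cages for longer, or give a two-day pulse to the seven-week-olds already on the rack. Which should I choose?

My whole inference rests on one marker meaning the same thing at two ages, and a change of state can bring other lineages into a marker's reach. K15 is my CD115, and myoepithelial cells would be my dendritic cells. Labelled directly, they would persist for months and suggest a kinship between layers, much like the inflated clone sharing. Unlike the cavity problem, this can't be fixed with a final stain, which shows identity but not ancestry.

I'll take the pups. K15 appears luminal-selective while glands are forming, but can mark both layers in adults, even after a two-day pulse. Reports differ between labs, so I'll check an adult-induced pilot alongside. At day 22 I'll stain for K8 and p63, proceeding only if almost no labelled coil cells are myoepithelial. Littermates will then wait until day 180 without further drug, beside separately housed vehicle controls.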